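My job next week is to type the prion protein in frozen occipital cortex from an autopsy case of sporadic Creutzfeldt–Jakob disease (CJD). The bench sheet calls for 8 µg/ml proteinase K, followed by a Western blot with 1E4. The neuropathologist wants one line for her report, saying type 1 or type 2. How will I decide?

Most people would follow the sheet and call 19 kDa type 2. But with 1E4, digestion this light gives that band from type 1 too, and protease-sensitive abnormal protein can mimic it. Underdigesting can make my fragment look smaller, so that blot would settle nothing.

I need to exceed 25 µg/ml, remembering that an empty lane won't rule out prion disease. I'll use 50 µg/ml for an hour at 37 °C, verify my type 1, type 2 and non-CJD controls, and report whichever unglycosylated band dominates: 21 kDa for type 1, 19 kDa for type 2.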